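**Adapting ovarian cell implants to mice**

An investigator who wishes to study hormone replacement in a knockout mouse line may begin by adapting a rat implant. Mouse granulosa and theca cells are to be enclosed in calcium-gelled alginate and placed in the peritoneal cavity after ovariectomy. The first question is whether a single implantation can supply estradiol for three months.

Live cells and suppressed gonadotropins cannot establish steady output. In rats, some coated, calcium-gelled omental capsules show both while estradiol falls from about day 40–60, and strontium gelling prevents that fall. Laboratories' results differ, and mice could go either way.

Track estradiol and progesterone weekly to day 90 against empty-capsule and ovary-intact controls, staggering animals to limit blood loss, and examine recovered implants for mineral. Should estradiol alone decline for several weeks, test otherwise identical strontium-gelled implants before blaming the cells. Retain calcium unless a decline appears and strontium prevents it in your mice.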